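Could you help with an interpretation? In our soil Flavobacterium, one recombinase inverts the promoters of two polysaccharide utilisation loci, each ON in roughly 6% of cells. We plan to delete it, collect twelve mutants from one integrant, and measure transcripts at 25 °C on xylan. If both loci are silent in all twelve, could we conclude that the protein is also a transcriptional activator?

Your deletion would do two things at once: remove a protein and trap a pre-existing state. Trapped cells usually carry the majority state, so their agreement can be simple inheritance.

Nearly 90% of your cells should be OFF/OFF, assuming independence, and your mutants are siblings. Twelve silent strains are unsurprising without any activator role.

You need ON promoters in cells lacking the protein. Take one deletant, restore the recombinase on a replicating plasmid, and cure it to lock new combinations. This can remove the orientation bias in Bacteroides, possibly by raising enzyme levels, but it needs checking in your organism. Proceed once PCR shows both orientations well represented at each locus. Passage without antibiotic, confirm plasmid loss, type the clones, and measure transcripts in those locked ON. Expression there would show that transcription doesn't require the protein.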